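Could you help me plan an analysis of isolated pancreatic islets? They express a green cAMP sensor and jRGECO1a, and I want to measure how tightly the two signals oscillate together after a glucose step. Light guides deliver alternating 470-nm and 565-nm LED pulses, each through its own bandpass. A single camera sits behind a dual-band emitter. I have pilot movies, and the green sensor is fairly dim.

Secure the red frames first. If your 565-nm LED is phosphor-converted, it has a second peak near 425 nm that may pass its bandpass and excite the cAMP sensor. Your emitter admits the resulting green light, which can shrink calcium ΔF/F and exaggerate synchrony. Simply subtracting red from green would leave that problem in place.

1. Compare each LED's entire spectrum with its filter's out-of-band transmission. Your light guides provide no dichroic to reject stray violet.

2. Install a 450-nm longpass in the 565-nm excitation path. This is the most important step. Image islets expressing only the cAMP sensor with and without it, since there is no established size for this leak. If the 565-nm signal falls by more than the filter's normal transmission loss, redo the pilots.

3. With the longpass fitted, image purified green protein, purified red protein and buffer at several powers and exposures. Calculate E = power × exposure and R = E(off-peak)/E(on-peak), where on-peak means that protein's intended LED. At each R, plot blank-subtracted off-peak against on-peak fluorescence. The slope is the crosstalk ratio C. Use the value matching your settings.

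4. Confirm that green now contributes almost nothing to the red frames. Expect perhaps several percent of red fluorescence in the 470-nm frames, because blue light excites jRGECO1a directly. With your dim sensor, that could matter.

5. Before calculating ΔF/F, apply F470(corrected) = F470 − C(red) × F565. Subtraction adds noise, so omit it if the contamination is small beside the green signal.

6. Inspect the cross-correlation for several values of C. A negative notch appearing at zero lag suggests oversubtraction. Do not aim for zero correlation, because calcium and cAMP really interact. Check doubtful coupling with a cAMP-insensitive version of the sensor.

Keep the blue pulses modest, too, since intense blue light can photoswitch jRGECO1a.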